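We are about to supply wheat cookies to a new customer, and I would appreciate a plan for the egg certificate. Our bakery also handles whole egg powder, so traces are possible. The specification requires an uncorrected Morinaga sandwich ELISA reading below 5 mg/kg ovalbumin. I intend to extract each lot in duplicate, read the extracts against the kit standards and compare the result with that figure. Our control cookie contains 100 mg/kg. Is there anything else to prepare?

Your plan is right for this specification, and you need no additional reference cookies.

Extra references matter when a limit refers to the true ovalbumin content. In baked wheat cookies, this kit recovers about four fifths at levels like your control's, but little more than a third at a few mg/kg. Correcting a trace reading with that control would then give roughly half the real amount.

Your customer, however, has defined the limit as an uncorrected kit reading. No recovery factor enters that comparison, so a change in recovery with concentration cannot distort it. Applying any correction would give a different quantity from the one the customer has requested.

Run your duplicate extractions with the kit standards, a blank and your usual control, using the control only to confirm that the run performed normally. Apply the kit's ordinary dilution calculation and label the certificate value as an uncorrected Morinaga reading. Then compare it directly with 5 mg/kg under your usual acceptance rule, passing the lots that meet it and rejecting the others.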